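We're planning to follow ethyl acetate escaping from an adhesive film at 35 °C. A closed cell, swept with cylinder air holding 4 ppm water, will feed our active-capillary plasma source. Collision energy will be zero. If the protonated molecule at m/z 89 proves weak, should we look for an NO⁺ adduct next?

Before changing channels, consider that a step trusted to add one piece may also rearrange or remove others, diverting material into unexpected products. In RNA sequencing, the copying step can turn a primer into false tags, possibly by switching templates. Your plasma might turn ester into fragments, making emission seem slight.

Dry air doesn't guarantee adducts. This source can go on donating protons through m/z 29, probably N₂H⁺, breaking small ketones so thoroughly that full scans look collision-induced. Whether your ester follows needs checking.

Scan pure ethyl acetate from m/z 10, watching for 29 and fragments. Next pass three quarters of the flow through pure water and wait at least eight minutes. If 89 recovers, calibrate and measure at that humidity.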